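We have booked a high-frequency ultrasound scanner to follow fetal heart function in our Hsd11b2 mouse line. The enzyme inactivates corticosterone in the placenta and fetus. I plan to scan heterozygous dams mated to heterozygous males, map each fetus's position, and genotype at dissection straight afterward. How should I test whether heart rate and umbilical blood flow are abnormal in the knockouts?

Book scans for wild-type × wild-type pregnancies too, using colony mates of matching age and parity in the same sessions under identical anesthesia. This gene controls hormone exposure during pregnancy, so even wild-type fetuses in a carrier dam might develop abnormally. Any litter-wide change disappears when you compare siblings.

Compare knockouts with wild-type siblings, then those siblings with fetuses of wild-type parents, counting dams as replicates between crosses. The two differences sum to the full effect. Keep the wild-type groups separate, since their difference tests whether your line has a shared effect.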